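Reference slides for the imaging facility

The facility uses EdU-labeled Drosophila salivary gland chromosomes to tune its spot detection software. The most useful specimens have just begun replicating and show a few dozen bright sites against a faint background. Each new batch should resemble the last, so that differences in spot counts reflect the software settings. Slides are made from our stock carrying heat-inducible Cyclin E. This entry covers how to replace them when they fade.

Most people would reach for a 37 °C shock and wait until every nucleus labels. That yields inconsistent specimens, because replication begins late and raggedly, probably as cells emerge unevenly from a transcription block.

1. Gather larvae that will soon pupate, because few of their nuclei are still in a natural S phase.
2. Warm them for 30 minutes at 35 °C. This choice matters most, as it narrows entry to around 20 minutes.
3. Rest them at room temperature for 70–90 minutes, then dissect. The first nuclei are starting at 70, and virtually all have started by 90.
4. Label for 7–10 minutes with 4 µM EdU in PBS and fix straight away, so that the signal records a brief interval.
5. Accept batches by pattern, since universal labeling can conceal mixed stages. Look for bright sites in open regions and dark compact bands.

The exact optimum temperature is unknown. Whenever the stock or rearing conditions change, recheck recovery times from 60 to 100 minutes in ten-minute steps against unheated larvae of matching age.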